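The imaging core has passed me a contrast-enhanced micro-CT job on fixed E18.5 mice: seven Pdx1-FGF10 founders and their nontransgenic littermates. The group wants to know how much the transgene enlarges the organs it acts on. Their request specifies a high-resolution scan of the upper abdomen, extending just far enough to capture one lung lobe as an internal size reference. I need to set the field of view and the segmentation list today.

I'll scan the entire chest as well and segment all five lobes individually. Pdx1 is faintly active in early lung, and FGF10 seems to preserve those cells, making the proposed reference a likely target. Perhaps half the founders will have malformed lungs, sometimes in just one lobe, which a partial scan could miss. I'll scale by crown-rump length and compare each lobe with its counterpart in nontransgenic littermates. Shape cannot prove local expression, so I'll also ask for transgene in situ hybridization at several levels through every lobe.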